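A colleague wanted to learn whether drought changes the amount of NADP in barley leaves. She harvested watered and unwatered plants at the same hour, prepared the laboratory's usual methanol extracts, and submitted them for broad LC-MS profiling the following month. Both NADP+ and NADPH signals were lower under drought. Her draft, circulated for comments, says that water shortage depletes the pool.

The draft's conclusion is premature. Drought changes leaf chemistry, so cofactor losses and ion suppression could differ enough to reverse the result despite careful matching. Whether they did here is untested.

She should look for contradictions among related metabolites and, above all, harvest again. Fresh leaves need immediate quenching, brief cold acidic extraction, prompt neutralization and calibrated, targeted LC-MS that day. Spiking each form separately into both groups will reveal conversion and unequal recovery. Once those errors are well below the effect, she can report the direction of the summed, protein-normalized amounts.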